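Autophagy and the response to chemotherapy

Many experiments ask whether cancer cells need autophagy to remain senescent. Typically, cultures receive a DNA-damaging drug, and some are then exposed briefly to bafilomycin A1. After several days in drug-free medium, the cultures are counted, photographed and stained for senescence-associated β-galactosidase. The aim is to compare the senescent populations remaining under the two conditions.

The inhibitor acts on the organelle that houses the marker enzyme. A 24-hour exposure can nearly abolish staining a full week after washout, making persistent cells seem cleared. Senescence should therefore be defined without this stain. Measure the proportion and number of single cells with DNA content above 4C, and confirm arrest by enlargement, p21 expression and absence of EdU incorporation over 24 hours. Where polyploidy is uncommon, use the imaging criteria. Because support comes largely from one cell line, validate the score against staining in chemotherapy-only cultures.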